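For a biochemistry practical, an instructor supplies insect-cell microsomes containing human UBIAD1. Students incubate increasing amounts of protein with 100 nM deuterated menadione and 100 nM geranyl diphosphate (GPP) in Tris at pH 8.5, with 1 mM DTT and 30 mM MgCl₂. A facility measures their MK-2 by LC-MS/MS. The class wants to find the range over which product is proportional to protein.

**GPP is the only donor here. Why does that matter?**

Added magnesium stimulates microsomal UBIAD1 with GPP or FPP up to 30 mM. Suppression arises with the longer GGPP, which gives most MK-4 unsupplemented.

**How should the class proceed?**

They should keep the buffer, plot MK-2 against protein and identify the straight portion as usual. The supplement suits their donor.

**When should the recipe be revisited?**

Laboratories report differing behavior, so a new donor or preparation calls for checking pH and titrating magnesium upward from zero.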